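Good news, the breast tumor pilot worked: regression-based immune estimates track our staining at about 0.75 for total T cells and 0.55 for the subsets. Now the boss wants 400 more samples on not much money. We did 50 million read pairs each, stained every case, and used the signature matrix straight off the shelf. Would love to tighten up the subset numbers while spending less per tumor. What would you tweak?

I'd cut to about 20 million read pairs, stain only a subset, and put the effort into the signature, which probably limits your subset accuracy more than depth does.

Test that on the pilot first. Downsample to 10, 15, 20 and 30 million pairs, and take the lowest depth that preserves agreement with staining, particularly in poorly infiltrated tumors. Keep extraction and library chemistry unchanged, and get itemized quotes, since library preparation may become your main cost.

Next, build a reference from breast tumor single-cell data, such as the Wu 2021 atlas, including malignant, stromal and myeloid cells. Merge fine T cell states into CD8, conventional CD4 and Tregs, pooling the last two if they are unstable. Correct for platform differences, for example with CIBERSORTx S-mode. Compare it with your current matrix on pilot cases held out from any tuning, and switch only if it wins.

If you use linear-scale least squares without a sum constraint and CD4 and CD8 estimates correlate at -0.3 or below, a few extreme genes may be deciding the split. Try dropping each tumor's most expressed signature gene from the whole fit, repeating until the correlation exceeds -0.3, and keep the change only if agreement with staining improves.

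Stain about 60 to 80 of the new tumors, spanning subtypes and infiltration levels, using sections adjacent to the RNA material. Score positive cells as a fraction of all nucleated cells across the matching area, because mismatched regions and denominators can depress the correlation by themselves. Randomize batches and repeat two pilot RNAs in each.

If one subset is the main endpoint and stays near 0.55, stain tissue microarrays with two or three cores per tumor.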